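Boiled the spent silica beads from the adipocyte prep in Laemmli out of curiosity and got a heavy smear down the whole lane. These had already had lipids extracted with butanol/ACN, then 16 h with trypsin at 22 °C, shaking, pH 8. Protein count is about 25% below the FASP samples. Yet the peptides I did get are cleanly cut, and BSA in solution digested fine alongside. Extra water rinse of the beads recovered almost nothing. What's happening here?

My best bet is that part of your protein is staying on the beads as aggregates that trypsin can't reach at 22 °C without a solubiliser. Accessible protein gets cut cleanly while the rest never enters your data, so few missed cleavages can go with a low protein count. The BSA only shows that the enzyme and buffer work, and water wouldn't release aggregated protein.

I'd switch to heat-stable rapid trypsin, which can close much of a gap like yours, probably because heat loosens the aggregates. Keep the beads damp after extraction and bath sonicate until dispersed, using 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide per 100 µg of protein. Shake at 1,000 rpm and 60 °C for 40 minutes at 1:10 enzyme:protein, or 60 minutes at 1:25 to save enzyme. Collect the supernatant, acidify and desalt.

Ordinary trypsin may not survive 60 °C. Without the kit, try trypsin/Lys-C at 1:25 overnight at 37 °C in 50 mM TEAB or Tris, pH 8.5, with 1% sodium deoxycholate, though that is less certain on these beads. Reduce and alkylate as usual. Take the supernatant off the beads before acidifying, then spin out the deoxycholate and desalt.

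The second possibility is residual lipid coating the aggregates, which is plausible with adipocytes. Greasy or clumping beads would point that way. Add another butanol/ACN extraction and an 80% ethanol wash, and avoid the fat cake when collecting lysate.

Third, digested peptides may be sticking to the silica, which holds basic and hydrophobic ones well at pH 8. Water is a poor eluent for these, so try 50% acetonitrile with 0.1% TFA. This would mainly explain material near the dye front, though, rather than a full-length smear.

To tell them apart, split one preparation five ways: current conditions, rapid digestion, warm deoxycholate digestion, extra delipidation, and acidic elution. Compare peptide yields, identifications and sequence coverage, treating missed cleavages as secondary. Then boil each set of beads and run it beside a known fraction of the input and a beads-plus-trypsin blank. That input lane matters, because a small residue can look heavy when concentrated into one well. Whichever treatment raises identifications and clears the smear is your fix.

If you have other spent beads, redigest them with rapid trypsin or in deoxycholate and see whether the FASP-only proteins appear. Should the gap persist, use the solvent extract for lipids, strip the protein with hot 5% SDS, and process it by S-Trap or your working FASP method.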